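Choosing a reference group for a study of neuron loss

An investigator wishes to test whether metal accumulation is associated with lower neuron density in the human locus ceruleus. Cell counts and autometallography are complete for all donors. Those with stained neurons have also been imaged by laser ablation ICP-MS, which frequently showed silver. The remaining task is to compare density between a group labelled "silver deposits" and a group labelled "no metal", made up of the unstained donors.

The reference donors have never been mapped. Their label rests on a stain that, however sensitive, responds only to reactive inorganic deposits. Ablation registers all chemical forms, and may reveal metal, mainly silver, in half or more of such donors. This misclassification could hide a real difference in density.

Rebuild the groups before testing anything. Map silver-107, mercury-201 and bismuth-209 in every donor, on the same side of a section adjacent to the stained one, and score without seeing the stain. Classify donors as positive by both techniques, stain only, map only or neither. Use the last class as the reference, labelled "metal undetected", and recalculate power for its smaller size. Stain-only donors do not belong in it, since they probably hold deposits below the ablation limit.

The label "silver deposits" also needs support. Stain a further section after potassium cyanide pretreatment, observing cyanide precautions. Loss of grains favours silver, and persistence favours mercury or bismuth.

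The expected reclassification rate is poorly established, so report your own as map-only donors divided by all unstained donors, with a binomial interval.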